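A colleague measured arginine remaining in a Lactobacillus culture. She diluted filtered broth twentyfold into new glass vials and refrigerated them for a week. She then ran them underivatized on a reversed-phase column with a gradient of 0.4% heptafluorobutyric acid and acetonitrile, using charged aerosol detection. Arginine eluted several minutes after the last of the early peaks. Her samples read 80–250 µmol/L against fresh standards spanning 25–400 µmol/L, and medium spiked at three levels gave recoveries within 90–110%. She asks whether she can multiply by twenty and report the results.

Yes, she can. A week in new glass is a concern when micromolar arginine is measured by anion exchange with pulsed amperometric detection. In that system arginine is barely retained, and a peak from unwashed vials falls almost on top of it and grows with storage. The readings then come out high.

That problem depends on the two signals overlapping. On her reversed-phase column, the ion-pairing acid holds arginine back until the early material has passed, so the vial contribution is negligible. She has no reason to change containers, wash the glass, hold water blanks for a week, or apply a correction.

The ordinary workup is all that is needed.

1. Integrate the arginine peak with the same baseline rules in standards and samples.
2. Fit the standards with a curve that describes them well. Charged aerosol response is often curved over a wide range, so she should look at the residuals before settling on a straight line.
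3. Confirm that the samples are bracketed by the standards. Her values of 80–250 µmol/L lie within 25–400 µmol/L, and they are well above this technique's quantification limit of about 10 µmol/L.
4. Review the usual run controls. The solvent blank should show no carryover, and repeated standards should agree across the sequence. Her spike recoveries already meet the normal target.
5. Multiply each result by the dilution factor. Twentyfold dilution puts the broth concentrations at 1.6–5.0 mmol/L.
6. Report those values with the variation among replicates, the calibration range, and the separation conditions.

If she also wants the amount consumed, she should subtract each value from the starting concentration, measured in the same way. Should later cultures run nearly out of arginine, she can dilute them less to stay within her standards. Nothing in the present run calls for repeating it.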